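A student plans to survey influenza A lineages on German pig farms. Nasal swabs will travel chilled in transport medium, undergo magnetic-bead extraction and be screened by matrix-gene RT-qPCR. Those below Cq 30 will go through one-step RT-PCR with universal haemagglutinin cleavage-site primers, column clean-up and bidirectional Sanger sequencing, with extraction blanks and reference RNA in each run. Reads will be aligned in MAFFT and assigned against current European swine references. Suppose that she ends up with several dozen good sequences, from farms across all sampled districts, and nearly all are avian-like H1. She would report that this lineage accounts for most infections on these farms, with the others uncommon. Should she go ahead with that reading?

The reading depends on whether the sequenced viruses fairly represent the infections. Contamination could produce a run of similar sequences, but extraction blanks and comparison with the reference RNA should expose it. Misassignment is also unlikely, since even a short cleavage-site fragment should separate the major swine lineages against current references. The Cq cutoff favours heavily shedding pigs, although viral load probably reflects the timing of sampling more than lineage.

The haemagglutinin PCR is a more serious filter. The matrix gene is well conserved, whereas haemagglutinin varies greatly, and primers called universal need not amplify avian-like H1, human-like H1, pandemic H1 and H3 equally well. A few mismatches near a primer's 3′ end could leave a strongly matrix-positive swab without a usable sequence, silently removing it from the tally. In mixed infections, Sanger sequencing would tend to show whichever virus amplified best. The reference RNA shows only that the reaction works on that strain, and coverage of every district offers no protection because the same bias would operate everywhere.

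Avian-like H1 could well predominate on German farms, but true predominance and selective amplification would give the same set of sequences. The missing figure is the fraction of eligible swabs that yielded one. As an illustration, fifty sequences from fifty-five swabs would support a majority, while fifty from 150 would leave most infections unidentified.

She should hold back that reading, because lineage dropout is a credible risk, although its size cannot be judged yet. She should report sequencing success against all matrix-positive swabs, and test the failures, alongside some successes, with lineage-specific RT-qPCR suited to European swine viruses. If other lineages remain scarce, her conclusion would be reasonably secure. Until then, the data show that avian-like H1 is widespread and dominates among the viruses these primers amplified.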